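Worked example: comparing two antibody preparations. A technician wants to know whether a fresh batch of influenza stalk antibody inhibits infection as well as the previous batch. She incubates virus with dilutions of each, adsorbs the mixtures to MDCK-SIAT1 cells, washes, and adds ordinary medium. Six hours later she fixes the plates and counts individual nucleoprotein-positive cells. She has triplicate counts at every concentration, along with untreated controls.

Removing a stalk antibody after adsorption can understate its potency when the endpoint is a multicellular focus, since much of the inhibition may occur during spread. Here, single cells are counted at six hours, within one replication cycle. Spread contributes nothing to the signal, so preincubation followed by washing is appropriate. Calculate percent inhibition as 100 × (1 − treated count / untreated count), fit against log concentration, and compare the batches' EC50s with their uncertainty. Report the values as inhibition of entry.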